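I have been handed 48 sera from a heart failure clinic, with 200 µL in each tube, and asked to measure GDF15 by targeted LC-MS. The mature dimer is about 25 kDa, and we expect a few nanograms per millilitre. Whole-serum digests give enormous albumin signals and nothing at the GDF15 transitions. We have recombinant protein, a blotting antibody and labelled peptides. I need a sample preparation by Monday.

Acetonitrile can precipitate the bulk proteins while leaving something this small dissolved. My instinct is buffered urea and a gentle 50%, but that fails on both counts. Salt makes small proteins drop out at lower percentages, while albumin needs about 60% to clear, so buffer can close the gap between them. Urea may keep albumin dissolved, and acetonitrile already partly unfolds proteins. The diluent must be plain water.

I will mix 50 µL of serum with 50 µL of water and 150 µL of acetonitrile, giving 60%. Then I will bath-sonicate for 10 minutes at 20 °C, spin at 12,000 × g for 10 minutes and vacuum-dry the supernatant.

The salt evidence is only qualitative, and serum brings its own salt. I will therefore first try 45–70% in five-point steps, checking supernatants and pellets by gel for albumin and by immunoblot for GDF15. If nothing separates them, I will add more water. Intact protein spiked before and after precipitation will give recovery, which labelled peptides added later cannot. Near 1 ng/mL, I may need doubled volumes and a size-exclusion step.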